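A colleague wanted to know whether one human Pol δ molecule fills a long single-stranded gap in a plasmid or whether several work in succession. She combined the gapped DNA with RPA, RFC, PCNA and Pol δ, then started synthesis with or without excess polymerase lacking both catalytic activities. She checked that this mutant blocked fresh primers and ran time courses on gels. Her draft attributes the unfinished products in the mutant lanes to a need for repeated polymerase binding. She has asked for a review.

The design suits the question, and the ordinary interpretation stands. When filling a gap involves successive polymerases, excess inactive enzyme intercepts the primer at a handover and leaves the product unfinished.

I considered whether the mutant might be doing something besides competing. At a replication fork, a helicase such as T-antigen can retain Pol δ far longer than PCNA does alone, and extra polymerase, even inactive, may stabilize that helicase. Product lengths can then reflect both stabilization and competition. Her reaction copies an open gap and includes no helicase, so neither helicase effect can arise, and controls for them would add nothing.

She should finish the analysis as usual. For each time point, she should subtract lane background and calculate the fraction of extended primers that reach full length, correcting for length if the label is incorporated throughout. A fraction that stays low with mutant while rising without it supports the use of several polymerases per gap. The conclusion should be worded for gap filling, since it does not establish turnover at a fork.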